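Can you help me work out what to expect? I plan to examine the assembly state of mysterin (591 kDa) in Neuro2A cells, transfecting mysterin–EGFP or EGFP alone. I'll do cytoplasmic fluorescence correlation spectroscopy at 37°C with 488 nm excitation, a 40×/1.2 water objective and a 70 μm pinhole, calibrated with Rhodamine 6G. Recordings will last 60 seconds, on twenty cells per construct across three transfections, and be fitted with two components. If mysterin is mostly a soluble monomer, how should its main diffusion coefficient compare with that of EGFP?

Your fusion is about 618 kDa against 27 kDa for EGFP, a 23-fold difference. For compact particles, diffusion scales inversely with the cube root of mass, so the monomer should be about 2.8 times slower. If EGFP diffuses at roughly 25 to 30 μm²/s in your cells, that gives about 9 to 11 μm²/s.

Shape and cytoplasmic sieving could slow it further. The compact estimate gives a radius of roughly 7 nm, still well below the tens of nanometres at which the cytoplasmic mesh becomes strongly restrictive. Modest elongation and crowding might cost you another few tens of percent, but should not produce an order-of-magnitude change. They do mean that a somewhat low value would not by itself demonstrate oligomers.

Bleaching or inadequate sampling would matter if the molecules crossed the focus very slowly. With a beam radius near 0.2 μm, however, the transit time is roughly 0.3 to 0.4 ms for EGFP and 1 to 2 ms for the fusion. Both are well separated from microsecond triplet blinking, and 60 seconds covers tens of thousands of transit times. At low excitation power, bleaching during such brief transits should be minor. Your second component can accommodate a minority of slow or bound material.

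You should therefore expect the main mysterin–EGFP diffusion coefficient to be about one third of that of EGFP, perhaps nearer one quarter with shape and crowding, or roughly 6 to 11 μm²/s. For comparison, a similarly shaped hexamer would be another 1.8 times slower. Brightness per particle close to that of EGFP, available from the same recordings, would support the monomer assignment.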